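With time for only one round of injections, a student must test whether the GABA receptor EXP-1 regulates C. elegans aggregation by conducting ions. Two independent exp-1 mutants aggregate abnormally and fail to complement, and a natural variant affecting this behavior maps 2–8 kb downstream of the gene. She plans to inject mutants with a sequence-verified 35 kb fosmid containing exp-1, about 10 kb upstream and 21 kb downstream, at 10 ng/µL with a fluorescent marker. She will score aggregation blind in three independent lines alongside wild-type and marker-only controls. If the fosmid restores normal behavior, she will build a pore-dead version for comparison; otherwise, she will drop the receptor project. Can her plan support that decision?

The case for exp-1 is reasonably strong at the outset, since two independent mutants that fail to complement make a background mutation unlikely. What is less clear is whether the fosmid contains the whole functional gene for this behavior. It includes the mapped interval, but mapping is blind to regulatory sequences that are identical between strains. If one element acts from several kilobases downstream, others may act from farther away on either side. Sequence verification and replicate lines cannot detect their absence.

The stated facts make this a risk without showing how likely it is. A small body of experimental data on exp-1 transgenes supplies what deduction cannot: a lone fosmid generally leaves aggregation uncorrected, and rescue has tended to take about twice as much DNA. Whether that reflects remote enhancers or a need for genomic context is unresolved. A negative result is therefore likely even with the right gene, and cannot justify abandoning it.

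With one round available, she should make the pore-dead change at the endogenous locus by CRISPR in wild-type animals, which preserves the regulatory DNA wherever it lies. She can then compare independent edited lines blind with wild type and the existing mutants. Normal aggregation would argue against a need for conduction, provided defective defecation confirms that the channel is dead. Mutant-like aggregation would support that need, provided the altered receptor still reaches its normal location.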